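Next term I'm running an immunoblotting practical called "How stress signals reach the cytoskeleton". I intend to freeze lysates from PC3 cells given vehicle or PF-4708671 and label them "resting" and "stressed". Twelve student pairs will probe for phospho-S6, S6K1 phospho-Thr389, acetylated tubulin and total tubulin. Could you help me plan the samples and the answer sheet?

Label those tubes "vehicle" and "S6K1 inhibitor", and try a real stressor for the stress sample. Your answer sheet should predict that PF-4708671 gives unstressed PC3 cells weaker phospho-S6, stronger phospho-Thr389 and less acetylated tubulin. Sulforaphane-stressed mouse fibroblasts also have weaker phospho-S6, but their Thr389 signal fades and their acetylation grows. Your original labels would teach students to equate kinase inhibition with stress.

Before freezing the class batch, rehearse with four PC3 samples: sulforaphane, inhibitor, and a matched control for each. Take 10 µM for 3 hours as your opening inhibitor condition and refine it. Run all four antibodies, normalising acetylated to total tubulin. Write the sulforaphane answers from this rehearsal, since PC3 cells may not show the whole fibroblast pattern.

Have the students judge inhibition from phospho-S6, and explain that a darker Thr389 band is compatible with a working drug. Then ask whether the treatments are interchangeable. If both suppress phospho-S6 while acetylation goes different ways, award the mark for answering no.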